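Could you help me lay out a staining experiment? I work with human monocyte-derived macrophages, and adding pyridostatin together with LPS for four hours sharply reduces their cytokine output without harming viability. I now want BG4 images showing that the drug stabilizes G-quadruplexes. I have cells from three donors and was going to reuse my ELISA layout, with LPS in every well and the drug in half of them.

Reusing the ELISA layout is the usual choice, but simultaneous LPS can wipe out the BG4 increase even while the drug suppresses cytokines. Base your conclusion on drug versus vehicle in LPS-free wells, at your ELISA dose and duration. For each donor, divide mean nuclear BG4 intensity with drug by the vehicle mean. Ratios consistently above one support stabilization, though they won't explain the cytokine effect. The interaction is known from just one mouse line, so pilot vehicle, drug, LPS and the combination in your human cells.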